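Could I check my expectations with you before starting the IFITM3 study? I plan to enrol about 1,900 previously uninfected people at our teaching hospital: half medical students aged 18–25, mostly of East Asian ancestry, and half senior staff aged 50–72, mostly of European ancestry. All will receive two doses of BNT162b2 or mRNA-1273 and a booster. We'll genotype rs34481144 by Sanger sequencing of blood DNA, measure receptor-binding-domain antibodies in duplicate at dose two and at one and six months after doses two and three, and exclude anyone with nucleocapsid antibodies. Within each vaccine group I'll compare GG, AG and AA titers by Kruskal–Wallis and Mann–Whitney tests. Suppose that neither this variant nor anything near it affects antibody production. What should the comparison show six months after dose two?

Consider what a responding B cell experiences. Under your assumption, the base at rs34481144 makes no difference to it, but its host's age does. In a 20-year-old, it enters a vigorous germinal centre with ample T-cell help. In a 65-year-old, it generally gets less help and leaves fewer plasma cells. Six months later, with the early plasmablasts long gone and their antibody decaying, older people's titers are commonly lower by roughly 1.5- to 2-fold.

That matters if genotype tracks age, and your recruitment ensures that it will. The A allele is common in Europeans, at roughly 45%, and rare in East Asians, at a few percent or less. Treating the groups as uniform in ancestry, you would have about 930 GG students and 20 AG students, against 290 GG, 470 AG and 190 AA staff. About three quarters of GG participants would be young, while almost all A carriers would be older. Splitting by vaccine leaves this intact, and sex or body mass differences are probably minor beside it.

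You should therefore expect GG to have higher titers than both AG and AA, by roughly 1.3- to 1.7-fold, with AG and AA similar. At this sample size, Kruskal–Wallis and the comparisons against GG will probably be significant despite no genetic effect. Compare genotypes within each recruitment group and ancestry, modelling log titer with age, sex and vaccine as covariates. The European-ancestry staff will provide most of the information, and there the genotype difference should disappear.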